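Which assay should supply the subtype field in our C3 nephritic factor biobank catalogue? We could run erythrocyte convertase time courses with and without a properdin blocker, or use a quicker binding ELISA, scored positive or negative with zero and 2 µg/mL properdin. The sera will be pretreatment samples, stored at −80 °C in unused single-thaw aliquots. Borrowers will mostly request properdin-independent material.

Repeated thawing would be most people's concern, but your aliquots rule that out. Consider instead how much the quicker option discards by turning a dose-dependent signal into a tick at one concentration. A strong signal can be halved and still earn its tick, even if the activity disappears at natural concentrations.

Here the dose is below circulating properdin, and antibodies that properdin inhibits, probably by competing with them, often remain positive. Your catalogue would overstate its independent stock, and borrowers would receive sera that do nothing in their whole-serum assays.

Take the time courses, because ELISA positivity with properdin doesn't establish independence. Mix each serum equally with normal serum and test with and without Salp20 at 6.25 µg/mL of undiluted serum. Score when control lysis is back at background, around 30 and 40 minutes with properdin and 50 and 60 without. Express lysis relative to matching pooled normal serum, with each cutoff at the healthy-donor mean plus three standard deviations. Enter "independent" only for stabilization in both conditions, and use a properdin titration of binding as supporting evidence.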